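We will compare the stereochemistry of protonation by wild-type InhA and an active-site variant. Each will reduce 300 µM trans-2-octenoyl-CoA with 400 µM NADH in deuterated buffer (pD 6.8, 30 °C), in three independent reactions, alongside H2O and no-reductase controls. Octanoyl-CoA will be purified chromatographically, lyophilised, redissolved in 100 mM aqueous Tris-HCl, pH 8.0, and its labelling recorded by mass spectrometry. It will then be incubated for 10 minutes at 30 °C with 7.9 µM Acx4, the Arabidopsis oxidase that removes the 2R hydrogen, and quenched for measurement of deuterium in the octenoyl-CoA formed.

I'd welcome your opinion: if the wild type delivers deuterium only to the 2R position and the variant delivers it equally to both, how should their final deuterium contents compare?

InhA transfers hydride from unlabelled NADH to carbon 3, while carbon 2 receives its new hydrogen from solvent. Both enzymes should therefore make octanoyl-CoA carrying about one deuterium. Acx4 then removes the 2R hydrogen and a hydrogen from carbon 3, leaving the original 2S substituent on the double bond. Deuterium at 2R is lost, and deuterium at 2S is retained.

Exchange with solvent could blur this distinction, since flavin enzymes of this family can exchange the carbon 2 proton they abstract. That exchange involves the 2R position, however, whose label is destined to be lost anyway. To erase the difference, Acx4 would have to exchange the 2S hydrogen or the product's vinylic hydrogen substantially within ten minutes, which its stereospecific chemistry makes unlikely. Uncatalysed thioester enolisation at pH 8 is far too slow to matter over ordinary handling times, and the intermediate mass spectrum checks for loss during purification.

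A kinetic isotope effect could also bias the variant's result. Molecules with deuterium at 2R may be oxidised more slowly, so product sampled early would be enriched in retained 2S label and exceed 50%. This requires substantially incomplete conversion. Even if all 300 µM substrate were carried forward, 7.9 µM oxidase would need only about 38 turnovers in 600 seconds, which should be ample time despite an isotope effect. Dissolved oxygen, roughly 230 µM, is comparable to that maximum substrate load, but purification losses and contact with air should cover it. Disappearance of octanoyl-CoA would confirm completion.

The wild-type sample should thus yield essentially unlabelled octenoyl-CoA, whereas the variant should yield about equal amounts of unlabelled and singly deuterated product. After correction for natural isotopes using the H2O controls, that is approximately 0 versus 0.5 deuterium per molecule, or 0% versus 50% retention of the label measured before oxidation.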